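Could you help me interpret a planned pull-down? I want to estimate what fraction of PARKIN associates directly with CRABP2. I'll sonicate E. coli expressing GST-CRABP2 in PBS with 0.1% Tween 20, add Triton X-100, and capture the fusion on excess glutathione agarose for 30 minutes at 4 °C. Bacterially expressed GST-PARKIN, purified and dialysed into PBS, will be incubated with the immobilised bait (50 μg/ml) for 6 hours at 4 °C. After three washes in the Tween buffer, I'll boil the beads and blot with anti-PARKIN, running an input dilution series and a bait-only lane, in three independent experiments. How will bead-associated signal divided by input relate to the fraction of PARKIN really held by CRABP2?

It will overestimate that fraction, probably greatly, and could be high with no interaction at all.

Your PARKIN carries GST, and the excess agarose has free glutathione sites. Dialysis removes any competing glutathione from purification, so over six hours GST-PARKIN will bind the beads directly and remain through the washes. This is specific affinity capture, which Tween will not prevent. The bait-only lane contains no PARKIN and cannot reveal it.

Cleave off and remove PARKIN's GST, or use His-tagged PARKIN, and compare GST-CRABP2 beads with GST-only beads. Signal above that control would support direct binding, although dissociation during washing makes it a lower estimate of the fraction bound.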